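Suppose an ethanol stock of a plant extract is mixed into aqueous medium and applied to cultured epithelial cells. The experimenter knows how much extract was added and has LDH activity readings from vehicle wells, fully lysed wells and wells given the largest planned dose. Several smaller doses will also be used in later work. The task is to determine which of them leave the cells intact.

Start with the signal. Vehicle wells give background V, and complete lysis gives L. Releasing a fraction f of the remaining enzyme gives T = V + f(L − V), so percentage release is 100 × (T − V) / (L − V). This assumes the extract does not suppress the assay, which spiking lysate tests.

Next, f depends on the harmful material available to membranes. The largest dose bounds the others only if availability never falls as more is added. Simple saturation would give a plateau, but a bulk precipitate might carry hydrophobic constituents down with it. Leakage could then peak severalfold below the top dose. This mechanism is unproven, but the bound cannot be assumed.

It follows that every working dose needs measuring at each exposure time. Use a twofold series extending eightfold below the lowest, at constant ethanol. Since low readings beyond a peak are ambiguous, accept only doses below the first exceeding about 10%. Since metabolism may fail after membranes do, MTT cannot overturn that decision.

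Finally, precipitate sediments, so gently centrifuge cell-free mixtures and look for a fractional absorbance loss that increases with dose.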